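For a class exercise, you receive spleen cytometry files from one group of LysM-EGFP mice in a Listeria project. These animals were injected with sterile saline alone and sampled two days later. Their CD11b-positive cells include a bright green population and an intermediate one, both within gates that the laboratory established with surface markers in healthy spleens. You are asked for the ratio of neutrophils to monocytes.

1. When would green intensity give misleading identities?

It would mislead in established splenic Listeria infection, when neutrophils and inflammatory monocytes express similar EGFP levels and their histograms largely overlap.

2. Does that concern apply to this group?

It does not. These mice received only sterile saline, so they are uninfected, matching the condition in which the gates were checked.

3. How should you obtain the ratio?

Use the existing gates as usual. For each mouse, divide the number of EGFP-high cells, the neutrophils, by the number of EGFP-intermediate cells, the monocytes.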